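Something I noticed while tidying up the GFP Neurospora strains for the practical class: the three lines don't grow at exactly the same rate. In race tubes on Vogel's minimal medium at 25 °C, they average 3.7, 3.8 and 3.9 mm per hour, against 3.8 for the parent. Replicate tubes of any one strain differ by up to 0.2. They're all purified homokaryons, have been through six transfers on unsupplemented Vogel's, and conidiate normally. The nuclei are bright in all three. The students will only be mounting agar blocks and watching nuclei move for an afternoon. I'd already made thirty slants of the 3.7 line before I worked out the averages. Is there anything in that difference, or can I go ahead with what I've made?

Go ahead with the thirty slants. The 3.7 line is only 0.1 mm per hour from the parent, which is less than the spread between replicate tubes of one strain, so these measurements give you no reason to think it is slower. Even a real difference of about 3% would have no bearing on an afternoon of watching nuclei move.

For the class, inoculate thin Vogel's plates the afternoon before and keep them at 25 °C. Start them near one edge, since at that rate the front can cross a standard plate in about a day once it gets going. Have the students cut blocks from the growing margin, invert them onto a drop of liquid Vogel's on a coverslip, and allow 15 to 30 minutes for the hyphae to recover before viewing.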